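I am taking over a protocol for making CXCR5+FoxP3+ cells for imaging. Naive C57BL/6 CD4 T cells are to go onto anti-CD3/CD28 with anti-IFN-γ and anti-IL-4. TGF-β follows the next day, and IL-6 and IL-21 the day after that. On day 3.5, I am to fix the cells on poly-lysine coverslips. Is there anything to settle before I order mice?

The schedule treats two traits as independent parts, each fitted by its own signal in turn. Cells choosing between fates needn't work that way. A later instruction can cancel an earlier one, and staggering the inputs can miss a period when both traits are available.

Here IL-6 and IL-21 are meant to supply CXCR5, but they erode FoxP3 that has just been induced. Their success on Tregs from immunised mice doesn't cover my naive cells. The timing also matters, in a way I couldn't have deduced: TGF-β given a day late produces FoxP3 with almost no CXCR5. So the protocol would probably leave me photographing mostly the wrong cells, and merely deleting the last addition wouldn't rescue it.

I need to rewrite it around the fact that TGF-β, present from activation, induces both markers while the cells' own IL-2 maintains FoxP3. I will seed 4×10⁴ cells in 200 µL per coated flat-bottom well, with 5 ng/mL TGF-β and 10 µg/mL of each blocking antibody as starting doses. Nothing else goes in, including IL-2 or anti-IL-2. A mostly FoxP3-only population on day 1.5 is normal, so I will wait until day 3.5, when I expect about 40% or more double-positives.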